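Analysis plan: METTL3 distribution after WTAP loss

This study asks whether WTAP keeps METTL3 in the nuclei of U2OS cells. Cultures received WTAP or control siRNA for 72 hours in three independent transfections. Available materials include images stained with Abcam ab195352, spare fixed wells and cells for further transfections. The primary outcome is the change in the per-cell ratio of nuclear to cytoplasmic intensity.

A quick analysis could misreport relocalization as no effect or simple nuclear loss, because ab195352 leaves cytoplasmic METTL3 mostly unstained. Its good performance in knockdown tests and westerns does not prevent this.

We will therefore stain the spare wells with Proteintech 15073-1-AP. As this choice rests on one laboratory's evidence, we will first require cytoplasmic staining in a positive control, corroborated by fractionation and, where feasible, tagged METTL3. Only the new images will supply the outcome, (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). Each compartment will also be reported separately.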